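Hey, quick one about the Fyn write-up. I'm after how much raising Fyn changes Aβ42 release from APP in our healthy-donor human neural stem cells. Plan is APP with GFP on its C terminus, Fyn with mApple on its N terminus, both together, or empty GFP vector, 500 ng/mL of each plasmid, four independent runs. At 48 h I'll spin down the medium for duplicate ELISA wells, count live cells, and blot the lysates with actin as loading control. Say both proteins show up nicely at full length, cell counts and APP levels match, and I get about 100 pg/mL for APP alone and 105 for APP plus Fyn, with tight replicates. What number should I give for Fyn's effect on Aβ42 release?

On its face, 105 against 100 pg/mL is a 1.05-fold change, or about 5%. With matched APP levels, matched cell counts and tight replicates, that would read as Fyn having little or no effect.

What could undo that is a tag stopping one of the proteins from working normally. GFP on APP's C terminus is a common arrangement that still allows cleavage, and it's present in both groups. The mApple on Fyn's N terminus is much more serious. Fyn reaches membranes by losing its starting methionine and being myristoylated on the exposed glycine 2, then palmitoylated on cysteines 3 and 6. Myristoylation needs that glycine at the very start of the protein. With mApple in front, it can't happen, and palmitoylation largely fails too.

Your fusion should therefore be mostly cytosolic, whereas APP and the secretases sit in membranes. It may still be an active kinase, but it won't be concentrated where Fyn normally meets APP. A full-length band can't reveal that, and tight replicates only show that the construct behaves consistently. You could easily get 105 against 100 even if normal Fyn had a large effect.

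I'd repeat the comparison with untagged Fyn, using a separate fluorescent marker, or move mApple to the C terminus on a flexible linker. Untagged is safer because Fyn's tail carries its inhibitory tyrosine. Confirm membrane localisation by imaging or fractionation, and check activity with an activation-loop phosphotyrosine blot. If you already have the current construct, a quick look for diffuse red fluorescence would be informative.

So you wouldn't have a number for Fyn's effect yet. You could report about 5%, with its confidence interval, for N-terminally tagged mApple-Fyn, but the effect of properly targeted Fyn would remain unmeasured.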